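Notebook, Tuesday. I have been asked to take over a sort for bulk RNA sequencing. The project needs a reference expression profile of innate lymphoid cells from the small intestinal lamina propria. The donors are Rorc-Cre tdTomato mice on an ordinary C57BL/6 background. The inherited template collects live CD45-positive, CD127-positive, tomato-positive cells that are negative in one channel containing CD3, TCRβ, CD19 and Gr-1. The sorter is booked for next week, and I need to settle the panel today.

What catches my eye is that these donors have T cells, and their αβ T cells will be tomato-positive too. The template relies on CD3 and TCRβ to remove them, yet an activated T cell can lower both at once. With T cells so abundant, a small leak could supply much of my RNA. CD127 will not help, since T cells also express it.

In other organs, something like two-fifths to four-fifths of such a gate can be apparent T cells. That estimate is thinly supported, and the remedy is untested in small intestine, so I need a pilot before committing libraries.

First, I will add CD5, which remains bright when the receptor goes down. It gets its own detector, because dim cells are hard to resolve in our crowded dump.

Next, I will select live CD45-positive singlets that lack lineage markers, CD3 and TCRβ and carry tomato. I will plot their CD5, draw the cutoff from a fluorescence-minus-one tube and the T cells in the same preparation, and collect the negative side as my candidate ILCs.

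For each donor, I will note the positive share, f. Any abundance I quote will be the original frequency times (1 − f), using that donor's own value.

The pilot must collect the positive side too. I will run Trac and Trdc qPCR on both fractions, with αβ T cells, γδ T cells and B cells for comparison. Strong Trac in the discarded fraction would support T cell identity without proving rearrangement. I also want gut from a RAG-deficient reporter mouse. Its gate should have no CD5-positive population, and its ILCs should resemble the cells I keep. If it does have one, I may be discarding real ILCs.

Finally, the CD5 plot goes with the sequencing data. I will label the samples "fate-mapped ILCs", because claiming current ILC3s would take RORγt staining.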